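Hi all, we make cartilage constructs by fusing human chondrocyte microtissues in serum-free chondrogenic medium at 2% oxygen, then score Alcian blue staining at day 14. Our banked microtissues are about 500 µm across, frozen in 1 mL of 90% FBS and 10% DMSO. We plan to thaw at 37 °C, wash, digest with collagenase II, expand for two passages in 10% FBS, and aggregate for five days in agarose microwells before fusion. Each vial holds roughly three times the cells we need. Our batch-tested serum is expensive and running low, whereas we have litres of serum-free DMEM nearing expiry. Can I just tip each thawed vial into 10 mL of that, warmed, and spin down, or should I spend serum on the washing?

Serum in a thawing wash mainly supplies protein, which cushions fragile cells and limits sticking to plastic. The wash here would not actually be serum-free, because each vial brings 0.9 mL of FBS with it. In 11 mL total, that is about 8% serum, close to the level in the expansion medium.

Whether that fully protects cells coming from 90% serum is uncertain, and a richer wash might save some. The choice therefore rests on what the scarce serum buys at each stage.

Holding the protein at its original level would take 9 mL of FBS for every 10 mL wash. The same amount makes 90 mL of expansion medium. Spent on washing, it could improve immediate survival, which would be valuable if the thawed microtissues went straight into fusion with their dead cells still embedded. Here they are digested, only living cells attach and multiply, and new microtissues are made two passages later. Better survival would thus mainly increase the starting number. With a threefold surplus, even losing half leaves one and a half times the requirement, so no extra doublings would be needed.

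Spent on expansion, the serum supports every cell that enters the final construct. Running out could force a change of batch, which can alter growth and later matrix production. That is the more credible threat to consistent staining.

Tip each freshly thawed vial into 10 mL of the warmed serum-free DMEM, which lowers DMSO to about 0.9%, then spin gently and proceed to digestion. In-date medium is adequate for this, and confidence in keeping the serum for expansion is high.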